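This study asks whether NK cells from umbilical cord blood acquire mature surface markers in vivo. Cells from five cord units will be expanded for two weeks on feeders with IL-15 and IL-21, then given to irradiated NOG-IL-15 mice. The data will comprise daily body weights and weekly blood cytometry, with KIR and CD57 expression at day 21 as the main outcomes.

Baseline will be measured after the cells have been washed and kept for their last 48 hours in RPMI with 10% serum, free of cytokines. Otherwise, lingering activation could cause acute weight loss and selectively eliminate some units' recipients long before day 21. Transgenic IL-15 should maintain the rested graft.

As the benefit is unconfirmed for cord blood, every unit must first show reduced CD69, followed by stable weight, negligible plasma human IFN-γ and lasting engraftment in irradiated pilot animals. Failing units will be retested after four cytokine-free days or replaced, and all replacements will be reported.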